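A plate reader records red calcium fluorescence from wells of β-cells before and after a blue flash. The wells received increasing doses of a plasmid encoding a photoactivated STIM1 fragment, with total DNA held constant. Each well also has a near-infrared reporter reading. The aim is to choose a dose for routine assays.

Start from the signal, R = (F − F0)/F0, which reflects calcium entering through Orai. Write it as R(A, C), for actuator level A and channel supply C. More plasmid raises A without supplying C, and nothing guarantees a plateau. In at least one β-cell line, R falls as A rises, for reasons still untested. The highest dose may therefore perform worst. Raising A and C together should largely remove this dependence. So repeat the series with species-matched Orai on the same transcript, plot fixed-time R against reporter for both constructs, and choose the lowest dose that responds strongly.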